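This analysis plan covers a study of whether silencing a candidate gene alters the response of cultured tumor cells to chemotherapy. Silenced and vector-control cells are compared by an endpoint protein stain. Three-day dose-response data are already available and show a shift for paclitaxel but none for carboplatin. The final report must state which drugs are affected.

Carboplatin curves that coincide at three days can separate widely by five, probably because death is delayed. Neither replicate precision nor the paclitaxel result will therefore count as evidence of adequate duration.

We will perform three independent experiments with paired 72-hour and 120-hour exposures, adding lower doses and keeping untreated cultures subconfluent. For each duration, we will report IC50(silenced)/IC50(control) with a confidence interval calculated from log ratios. Since the generality of such masking is unknown, continued overlap is plausible and will be described as no detectable effect within the durations tested.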